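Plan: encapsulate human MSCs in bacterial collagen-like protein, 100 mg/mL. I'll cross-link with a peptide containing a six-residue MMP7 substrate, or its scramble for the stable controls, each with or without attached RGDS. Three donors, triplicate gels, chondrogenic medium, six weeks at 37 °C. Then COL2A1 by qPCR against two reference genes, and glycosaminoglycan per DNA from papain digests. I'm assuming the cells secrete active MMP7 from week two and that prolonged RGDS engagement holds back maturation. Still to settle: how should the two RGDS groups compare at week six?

The comparison depends on the scrambled gels keeping their RGDS through about four weeks of MMP7 exposure. Could the enzyme cut the scramble, or the protein itself? To erase the contrast, either would have to release RGDS at a rate approaching that of the intended substrate.

That is unlikely. MMP7 needs suitable residues in the right positions around the cut, particularly a hydrophobic one such as leucine immediately after it. Scrambling disrupts that arrangement and should slow cleavage greatly. The backbone is also a poor target, since MMP7 is not a collagenase and does little to folded triple helices. Occasional nicks would occur in both groups, and in a cross-linked gel at 100 mg/mL most nicked chains would remain tethered. Slow background loss might narrow the gap a little, but it should neither remove nor reverse it. The scramble is a suitable stable control.

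For the first two weeks, the RGDS groups should behave alike, with both supporting integrin attachment and survival. Once active MMP7 appears, cells in the cleavable gels should shed nearby RGDS, while those in scrambled gels stay engaged with it. On my assumptions, the cleavable RGDS group should therefore have higher COL2A1 expression and more glycosaminoglycan per DNA at week six. I can't predict the size of the difference, though it may be smaller for glycosaminoglycan, which accumulates over the whole culture, including the shared early period.

Cleavage also opens space for matrix, and the pair without RGDS measures that benefit. I'll average the triplicates within each donor, treat donor as a block, and test the linker-by-RGDS interaction. I expect cleavable RGDS gels to beat scrambled RGDS gels, by a wider margin than separates the two RGDS-free groups.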